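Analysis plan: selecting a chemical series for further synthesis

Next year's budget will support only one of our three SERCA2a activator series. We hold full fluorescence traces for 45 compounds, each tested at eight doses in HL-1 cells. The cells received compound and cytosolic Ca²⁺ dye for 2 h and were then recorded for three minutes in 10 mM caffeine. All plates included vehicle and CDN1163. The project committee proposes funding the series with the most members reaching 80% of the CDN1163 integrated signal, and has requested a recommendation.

The funding criterion must change before the series are compared. Under these conditions, CDN1163 raises the peak but can also prolong decay tenfold or more at high doses. With caffeine holding RyR2 open, the peak reports stored Ca²⁺, while the decline mainly reports extrusion by the Na⁺/Ca²⁺ exchanger (NCX). Activators can fill the store without prolonging that decline. The proposed rule could therefore reject a clean series and fund a year of optimizing impaired clearance. Using the CDN1163 peak as the target would not settle the matter, because it too may be inflated.

1. We will compute ΔF as peak minus baseline and express it as 100 × ΔF / mean vehicle ΔF on that plate. Around 150% can represent a useful effect. Integrated signal will not enter the decision.
2. For every well, we will time the fall from the peak to baseline + ΔF/2. Traces that end sooner will receive a lower bound.
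3. We will accept plates on which CDN1163 increases amplitude with dose. We will also inspect its decay, since the slowing is documented for only one cell line, dye and incubation time.
4. We will plot amplitude and half-decay against dose, setting aside doses with more than double the vehicle half-decay. This cutoff is unvalidated, so we will check it against replicate variability and see whether moving it changes the preferred series.
5. From the remaining doses, we will obtain each compound's maximal amplitude and, where a plateau exists, its EC₅₀. Bell-shaped responses will be tabulated separately.
6. We will compare the series on those values and show how many members of each slow clearance.
7. Leading members will be tested for thapsigargin-sensitive activity in an NADH-coupled ATPase assay on cardiac microsomes, where potencies may differ.

We will recommend the series that best combines higher peaks, near-vehicle decay and confirmed pump activation. Slow responses will be described as confounded, since a claim of NCX inhibition would require direct measurement.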